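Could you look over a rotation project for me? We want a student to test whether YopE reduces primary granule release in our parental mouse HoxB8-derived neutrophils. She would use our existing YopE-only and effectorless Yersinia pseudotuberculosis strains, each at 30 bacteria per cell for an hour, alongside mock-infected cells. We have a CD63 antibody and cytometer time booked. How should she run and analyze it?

Your flow assay will answer this. I would ask for released myeloperoxidase too if you were testing YopH alone, where the two measures seem to part company, and for extra baselines if you were comparing signaling knockouts. But you have YopE in parental cells, and there CD63 follows the released enzyme, with both falling partway.

Have her divide one cell suspension among the three groups and infect side by side. After the hour, she should stain the intact cells in the cold, exclude dead cells and doublets, and record median CD63 intensity at fixed settings. Ask for three independent experiments.

Within each experiment, subtract the mock value from both infected values. Divide the YopE difference by the effectorless difference, subtract that from one and multiply by 100 to obtain percent inhibition. Plot all three estimates with their mean. She should expect incomplete suppression, which is normal for this effector.

Go ahead with CD63 as the sole readout, and interpret a reproducible drop as reduced primary granule release.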